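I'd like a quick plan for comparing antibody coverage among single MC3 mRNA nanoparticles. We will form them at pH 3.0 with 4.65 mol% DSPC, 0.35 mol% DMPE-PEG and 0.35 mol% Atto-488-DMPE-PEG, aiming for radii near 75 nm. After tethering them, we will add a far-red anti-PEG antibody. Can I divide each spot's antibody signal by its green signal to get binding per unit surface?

Yes, you can. That division would mislead with premixed Rhod-DOPE, which tracks volume in MC3 mRNA particles. Your label is Atto-488-DMPE-PEG, making up half of a 0.7 mol% PEG-lipid total, and in this formulation its brightness goes roughly as radius squared.

Record the green image before adding antibody, subtract background, and correct for bleed-through and any evanescent decay. If you want relative radius, take the square root of green brightness. Then divide far-red by green for each spot and report it as relative antibody coverage.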